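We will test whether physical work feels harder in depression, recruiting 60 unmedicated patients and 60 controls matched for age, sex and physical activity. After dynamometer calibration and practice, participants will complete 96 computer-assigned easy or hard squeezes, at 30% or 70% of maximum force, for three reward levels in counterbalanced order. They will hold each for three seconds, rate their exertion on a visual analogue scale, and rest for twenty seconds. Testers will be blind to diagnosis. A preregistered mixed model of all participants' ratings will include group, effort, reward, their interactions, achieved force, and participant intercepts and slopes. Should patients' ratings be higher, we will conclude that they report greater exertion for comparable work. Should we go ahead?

The measurement here is a mark on a scale, which reflects bodily sensation together with how a person chooses to describe it. Patients might mark any unpleasant experience higher, even if the sensation were identical. That would trouble me if the conclusion concerned altered sensory processing, but it says only that they report greater exertion, which would remain true.

My next concern is whether the work is comparable. Targets depend on each person's maximum, and patients might hold back during calibration. Their targets would then be lighter relative to their true capacity, which should tend to lower their ratings. That could conceal a difference, so it would temper my reading of a null result, but it is unlikely to create the predicted one. Patients who really are weaker have their targets scaled accordingly, and matching on activity limits differences in conditioning.

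Could higher ratings simply reflect different behaviour? If participants chose their trials, the groups might end up rating different squeezes, but the computer assigns them. Overshooting or undershooting is addressed by including achieved force, and analysing everyone avoids selecting only the most capable patients. Reward might colour the ratings differently in depression, but it is counterbalanced and its interactions are modelled.

Fatigue could also build over 96 trials. Still, three seconds of work followed by twenty of rest allows considerable recovery, and both groups face the same schedule. If patients tire sooner under those demands, that would be one explanation for greater reported exertion. Recruiting unmedicated patients removes current drug effects, and blind testers limit unequal encouragement.

I would go ahead as planned. I am fairly confident that the risk of a spurious positive result is low, because the conclusion stays with what is measured: reported exertion for comparable work relative to each person's calibrated maximum.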